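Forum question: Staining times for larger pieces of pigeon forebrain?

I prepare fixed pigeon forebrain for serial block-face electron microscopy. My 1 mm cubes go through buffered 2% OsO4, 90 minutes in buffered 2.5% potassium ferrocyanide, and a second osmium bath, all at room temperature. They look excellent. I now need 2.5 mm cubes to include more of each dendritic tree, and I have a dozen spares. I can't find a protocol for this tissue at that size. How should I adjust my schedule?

Best answer: Give the ferrocyanide bath its own time trial, and judge it by electron microscopy at both edge and core. This bath can strip osmium from the surface inward, so the outside loses stain while the middle is still waiting. Keeping 90 minutes risks a gradient, and the depth-squared rule for osmium takes no account of stain loss. Very long soaks at room temperature can even disintegrate tissue.

Split one osmicated spare to confirm that osmium reached the centre. Give intact cubes, say, 1.5, 6, 12, 18 or 24 hours of ferrocyanide, then finish them identically, including the second osmium. Faint central membranes suggest too little time. A pale rim, pale zones around vessels or a crumbling surface suggest too much. Take the shortest bath that gives adequate contrast wherever your dendrites run.

Keep the longer times in your trial. Some labs report damage beyond about 12 hours, yet 17–22 hours followed by more osmium can stain 2 mm brain blocks evenly. That difference is unexplained, so let your pigeon tissue decide.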